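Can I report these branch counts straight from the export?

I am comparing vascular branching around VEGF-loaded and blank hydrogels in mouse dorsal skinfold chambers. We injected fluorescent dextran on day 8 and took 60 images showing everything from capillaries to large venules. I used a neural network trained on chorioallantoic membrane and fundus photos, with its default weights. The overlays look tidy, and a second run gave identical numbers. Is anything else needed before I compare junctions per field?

Yes, you need to see what the network did inside those large venules. On chamber images it can treat one thick vessel as a web of small ones, and it can count one fork several times. Every tiny false link adds junctions but hardly any length. Counts can therefore be around tenfold higher than a person's despite tidy overlays and matching lengths. Your rerun shows only that the software is deterministic.

1. Write down which vessels count, especially whether capillaries do, and compare both methods on that basis.
2. Pick pilot images from both hydrogel groups, covering your range of widths. Outline regions with the widest vessels, plus a fine-vessel region.
3. Have one person mark junctions and trace lengths before viewing those overlays. Keep the same person throughout, because inclusion thresholds differ.
4. Follow each wide vessel at high zoom with the overlay on. This is the most important step. You should see one centerline, with junctions only where real branches leave. Loops, parallel tracks and cross-links inside the lumen are false.
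5. Confirm that each true fork has just one marker.
6. Look for traced artifacts, then for missed branches.
7. Keep separate totals for false junctions within vessels, duplicates, artifacts and misses.
8. For identical regions, calculate automated/manual. Plot manual minus automated against their mean, separately for branches and length. If this Bland-Altman plot slopes downward, the excess grows with the count and subtracting a constant will fail.

A ratio that is stable across groups may still permit a relative comparison. However, VEGF can widen vessels, which could pass for extra branching. If false junctions are common or differ between groups, count manually (about twelve hours for your set), retrain, or use length after validating it. Merging markers or filtering junctions inside wide vessels is untested and would need checking on fresh images.

The evidence for tenfold is limited, and people leaving out capillaries may explain part of the gap. Never use it as a correction factor, and repeat the check for each new image type.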